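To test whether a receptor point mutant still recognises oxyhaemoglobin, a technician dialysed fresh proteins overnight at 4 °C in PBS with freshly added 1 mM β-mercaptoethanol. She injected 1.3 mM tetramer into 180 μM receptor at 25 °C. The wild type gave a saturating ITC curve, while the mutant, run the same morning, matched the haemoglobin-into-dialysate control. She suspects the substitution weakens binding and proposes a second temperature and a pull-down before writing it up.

Her reading is reasonable, and the work should proceed as proposed. Sample history undermines a flat trace when oxyhaemoglobin has spent the night above roughly 1 mM tetramer with no reductant, conditions that probably allow oxidative damage to binding surfaces. Her dialysis buffer contained β-mercaptoethanol from the outset, and the wild-type curve confirms that the stock could bind. She has no reason to discard the run or alter the preparation.

The remaining work is routine.

1. Subtract the entire control titration from both data sets, injection by injection. Haemoglobin tetramers split into dimers as they are diluted, so the background changes during the run and a constant offset will not remove it.

2. Fit the corrected wild-type data, keeping the concentration units consistent. Her 1.3 mM tetramer equals 5.2 mM haem, and one receptor per αβ dimer would give 0.5 tetramers per receptor. Leave the mutant unfitted, because a featureless trace cannot define an affinity.

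3. Repeat both titrations at another temperature, such as 15 °C, with proteins prepared in the same way. Use 2 μL injections, make dilutions in dialysate, and record a new blank at that temperature. This tests whether the mutant happens to bind with almost no enthalpy change at 25 °C.

4. Run the pull-down with wild-type and empty-bead controls, or use NMR if labelled protein is available. A weakened variant can still associate while giving too little heat to stand out from haemoglobin dissociation.

5. Match the conclusion to the outcome. If a curve appears at the second temperature, fit it and compare it with the wild type there. If only the pull-down is positive, report that binding persists but is undetectable by calorimetry. If everything is negative, report no detectable binding at the concentrations tested.

In each case, she can reasonably attribute the difference from the wild type to the substitution.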